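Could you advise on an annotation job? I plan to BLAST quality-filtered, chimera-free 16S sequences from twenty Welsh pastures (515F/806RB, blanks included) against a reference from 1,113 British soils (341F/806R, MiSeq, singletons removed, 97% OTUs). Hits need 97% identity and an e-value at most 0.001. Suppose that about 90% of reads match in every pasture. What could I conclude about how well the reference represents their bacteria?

Your V4 fragment lies within the reference's V3–V4 amplicon, so the primer difference should cause little alignment loss. The primers do recover somewhat different organisms, notably archaea, which your pair amplifies better. However, any such losses are already within the unmatched 10%, so they cannot undermine the matches. Remove archaeal and organellar reads before quoting a bacterial percentage.

At the BLAST step, your e-value cutoff could admit short matches to conserved stretches. Best-scoring 16S hits against a large soil reference normally span almost the whole query, so I would expect little inflation, and the alignment lengths will confirm that.

The final count weights organisms by their reads. Many rare taxa could sit in the unmatched tenth, so the percentage of distinct taxa matched will probably be lower.

You could conclude that the reference represents the bulk of the amplifiable bacterial community well, and does so consistently across these twenty pastures. Report that about 90% of reads have a reference match at 97% identity or better over V4. That supports using it for your annotation, with matches understood as close relatives rather than confirmed species.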